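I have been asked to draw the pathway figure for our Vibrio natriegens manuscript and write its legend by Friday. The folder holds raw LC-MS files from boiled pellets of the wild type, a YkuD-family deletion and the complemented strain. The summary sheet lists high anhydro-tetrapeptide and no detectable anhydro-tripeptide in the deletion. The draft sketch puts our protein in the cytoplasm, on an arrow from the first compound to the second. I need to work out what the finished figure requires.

Simply tidying that sketch could put the wrong reaction on the wrong side of the membrane. These fragments come from the wall, so losing a periplasmic L,D-transpeptidase could shift them just as losing a cytoplasmic carboxypeptidase would. Complementation can't separate those. The absent tripeptide bothers me, too, since the wall could still supply it if only trimming had failed.

Today I'll pull UDP-MurNAc-tetrapeptide and UDP-MurNAc-pentapeptide from the raw files. Failed trimming should raise the former, through Mpl, and lower the latter.

Then I'll request muramidase digests of sacculi. Missing 3-3 links, tripeptides and glycine-exchanged stems would move my arrow to the periplasm.

We also need ampG deleted in both backgrounds, with cells and supernatant measured. With import blocked, a cytoplasmic enzyme shouldn't affect anhydro-tetrapeptide. Localization and a purified-protein assay would then confirm the placement.

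These signatures rest on one species, so I'll check our genome for other transpeptidases and periplasmic carboxypeptidases. Unless things are settled by Friday, my legend will say that the gene affects turnover-product balance, with reaction and compartment unresolved.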